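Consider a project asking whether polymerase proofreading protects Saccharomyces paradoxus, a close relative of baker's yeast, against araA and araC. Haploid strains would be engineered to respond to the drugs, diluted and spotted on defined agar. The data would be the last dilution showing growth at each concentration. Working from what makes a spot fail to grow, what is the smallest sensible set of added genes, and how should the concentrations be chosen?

Most people would begin with the transporter hENT1 plus kinases, by analogy with thymidine labelling. Tracing how a spot loses growth shows why that may be one gene too many.

A drug must first enter the cell. It must then be phosphorylated, and its active form must interfere with replication more than the cell can tolerate. Growth therefore reflects entry, activation and tolerance. Since tolerance is what we want to measure, added genes need only fill whatever gap exists in the first two.

In W303 baker's yeast on defined medium without thiamine, the gap is activation. Native uptake admits enough drug, and human adenosine kinase (ADK) plus deoxycytidine kinase (DCK) sensitises the cells with no foreign transporter. That makes the pair the sensible starting point for a close relative. The rest of the procedure follows from the same chain.

1. Supply activation. Integrate one construct with ADK between the TEF1 promoter and CYC1 terminator and DCK between the ADH1 promoter and terminator, for example at LEU2.
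2. Vary one link at a time. Comparing transgene-free cells with the kinase parent reveals activation, while comparing that parent with its Pol δ proofreading mutant reveals tolerance.
3. Keep conditions for entry close to those known to work. Use defined medium without thiamine, with every supplement the strains require.
4. Measure the useful dose. The amount of active drug depends on uptake and kinase levels, so a concentration cannot simply be borrowed from another strain. Spot threefold dilutions of all three strains on DMSO and about 10–400 μM of each drug, and record growth for five days.
5. Hold activation equal. Blot for ADK and DCK, because a strain with more kinase can appear less tolerant.

If no concentration distinguishes mutant from parent even though both kinases are expressed, try adding hENT1 and repeat the titration. If one inhibits the mutant while the parent grows, keep the two-gene design and use that concentration, with a higher one to look for weaker effects such as loss of Pol ε proofreading.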